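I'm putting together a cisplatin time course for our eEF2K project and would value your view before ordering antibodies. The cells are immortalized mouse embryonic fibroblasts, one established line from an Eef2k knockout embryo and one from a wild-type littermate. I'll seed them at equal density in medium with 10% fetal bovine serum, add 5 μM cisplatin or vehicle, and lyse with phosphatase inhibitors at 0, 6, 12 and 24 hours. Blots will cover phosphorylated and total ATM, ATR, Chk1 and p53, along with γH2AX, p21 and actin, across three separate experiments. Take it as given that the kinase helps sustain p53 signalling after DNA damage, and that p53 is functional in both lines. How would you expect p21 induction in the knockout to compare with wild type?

Let's follow p21 from the damage to the band. Cisplatin forms adducts over several hours, stalled replication and transcription activate the checkpoint kinases, and p53 accumulates and transcribes Cdkn1a. On our premises, both lines can do this, but the knockout sustains it less well and makes less message.

Next we translate that message and ask where the protein goes. Losing eEF2K releases a brake on elongation, while damaged S-phase cells destroy p21 through PCNA-coupled ubiquitination. Could those erase the difference? Faster elongation would have to offset the lost transcription, which is unlikely when initiation usually limits output. Degradation operates in both lines and may delay the rise without reversing their order.

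We should also ask whether the knockout has adapted during culture. Compensation would have to restore nearly all the missing p53 output to change our prediction. The most damaging change in immortalized fibroblasts, loss of p53 function, is already excluded. Drift could alter baseline levels or the size of the gap, so re-expressing eEF2K would strengthen attribution later.

Finally, we collect the cells, and any that have detached leave with the medium. At 5 μM within 24 hours, that loss should be modest, and we can pellet the floaters into the lysate.

We should expect weaker, less sustained p21 induction in the knockout, with little separation at 6 hours and the clearest gap at 12 to 24 hours, alongside lower phosphorylated p53. We would compare each line with its time-matched vehicle and order antibodies validated for mouse, including p53 phospho-Ser18, equivalent to human Ser15.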